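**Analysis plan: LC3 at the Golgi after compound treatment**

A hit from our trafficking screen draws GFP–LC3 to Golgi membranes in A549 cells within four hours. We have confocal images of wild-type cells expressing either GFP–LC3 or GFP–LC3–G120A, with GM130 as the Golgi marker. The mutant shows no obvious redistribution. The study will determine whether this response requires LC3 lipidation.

Base the conclusion on both reporters' behavior in ATG5-knockout A549 cells. Our existing images leave the question open, because endogenous lipidated LC3 could mask mutant recruitment. Whether compounds commonly cause this is unknown.

**Design.** Cross parental and knockout lines with the two reporters and three conditions: vehicle, compound and two-hour starvation. Accept the twelve groups only if chloroquine-treated knockouts lack LC3-II and starvation induces puncta solely in parental cells carrying normal GFP–LC3.

**Outcome.** Within each line and reporter, induction equals compound minus vehicle puncta per cell. This accounts for baseline p62 aggregates in knockouts. GM130 staining will verify location.

**Decisions.** Induction of both reporters in knockouts will establish that lipidation is dispensable, whatever G120A does in parents. Induction confined to parental GFP–LC3 will support dependence if knockouts retain the target membranes. Knockout induction of normal GFP–LC3 alone will prompt a search for remaining lipidation.

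**Corroboration.** We will blot saponin-resistant material, normalizing to a membrane protein. Compound-dependent retention of endogenous LC3-I in both lines would support lipid-free association and argue against a knockout artifact.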